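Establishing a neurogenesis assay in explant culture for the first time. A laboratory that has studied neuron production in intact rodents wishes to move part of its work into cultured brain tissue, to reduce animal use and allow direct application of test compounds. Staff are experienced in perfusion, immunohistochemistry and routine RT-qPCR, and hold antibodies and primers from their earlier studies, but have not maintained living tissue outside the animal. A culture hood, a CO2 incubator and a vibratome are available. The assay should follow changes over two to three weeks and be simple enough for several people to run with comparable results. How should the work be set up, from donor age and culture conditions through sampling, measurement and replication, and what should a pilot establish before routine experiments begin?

The best starting point is hippocampal slices from 6 to 8 day old pups, grown on membrane inserts, with new neurons measured by EdU labeling and immunostaining. This uses the laboratory's existing strengths, and young tissue survives for weeks, whereas adult slices deteriorate quickly. The results will describe postnatal neurogenesis, so key findings still need confirming in adults.

- Dissect unperfused brains aseptically in ice-cold buffer and cut at 300 to 350 µm, using a vibratome kept free of fixative. Place three or four slices on each 0.4 µm insert over 1 ml of medium, leaving their tops exposed to air.
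- Start with 50% MEM, 25% horse serum and 25% Hanks' solution, supplemented with glucose and glutamine, at 35 to 37 degrees in 5% CO2. Feed three times weekly and reserve one serum lot. Neurobasal-A with B27 is the alternative if serum suppresses neurogenesis or binds test compounds.
- Give 10 µM EdU for 24 hours on day 0 and, in sister slices, on day 7, since a baseline taken after a recovery week can miss most of the decline in neuron production. Fix immediately afterward and 7 and 14 days after each pulse. These samples show proliferation, differentiation and survival.
- Count dentate cells carrying EdU with DCX, or with Prox1 and NeuN at later times, in blinded confocal stacks. Whole slices need about 48 hours in primary antibody.
- Use RT-qPCR on three or four pooled slices as supporting evidence, with freshly cut slices as the baseline. Choose Dcx and Hes5 over Neurod1, which marks differentiating cells well in vivo but whose mRNA can stay flat in mouse slices while neuron production collapses. Recheck the reference genes, because injury and glial growth change the tissue's composition.
- Distribute each pup's slices across treatments and matched vehicle controls. Treat the animal as the replicate, starting with about six from at least three litters.

The pilot should establish that slices retain their layers with little propidium iodide uptake, that antibodies penetrate fully, and how quickly baseline neurogenesis declines. Marker behavior may vary with age, medium and treatment, so keep only transcripts that follow the EdU counts, and recheck them with each new compound. The pilot should also detect a known change, such as suppression by the antimitotic cytarabine. Finally, two operators should process the same litters, with their variability setting the sample size and exclusion criteria. A few days in an experienced slice laboratory will shorten the learning considerably.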